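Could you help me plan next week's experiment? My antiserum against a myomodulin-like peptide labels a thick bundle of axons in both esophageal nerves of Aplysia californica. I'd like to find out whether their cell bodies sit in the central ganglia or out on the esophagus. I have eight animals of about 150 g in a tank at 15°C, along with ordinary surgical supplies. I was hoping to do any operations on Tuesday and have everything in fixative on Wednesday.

Operate on Tuesday to tie off one nerve, but move the fixation to Friday. Wednesday would make sense if you could count on fast transport heaping peptide against the tie, and you may never see that happen. What you should look for is staining draining from the segment that has lost its cell bodies, probably through degeneration. Expect that to be invisible after one day and erratic after two.

1. Anesthetize the animal and keep its body in chilled, aerated seawater. Make a 1-1.5 cm opening in or just above the foot to reach the caudal-ventral buccal mass.
2. Place 6-0 silk around one esophageal nerve, halfway from the ganglion to the first branches. Pull it tight enough to effectively sever the nerve, and leave the other side alone.
3. Stitch the wound and seal it with cyanoacrylate. The animal should be eating again in about a day.
4. **Let the full 72 hours pass.** Then remove the ganglion with both nerves attached, and fix overnight in 0.1 M phosphate buffer containing 4% paraformaldehyde, 0.2% picric acid and 25% sucrose.
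5. Immunostain, and inspect each tied segment from end to end beside the untouched nerve. You need that reference to tell a drop on one side from a rise on the other.
6. If the stretch next to the ganglion is weaker, your cells are mainly peripheral. If the stretch toward the gut is weaker, they are mainly central. Don't worry if nothing gets brighter. Leftover fibers may be degenerating slowly or may come from the opposite end.
7. Verify the location with biocytin backfills toward the suspected cells, followed by your antiserum. Do several, because small neurons often fail to fill.

The evidence for this timing is slim and comes from a single peptide, so keep a couple of operated animals until the following Monday. An unchanged nerve on Friday would settle nothing, and those animals would let you check whether yours simply fades later.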